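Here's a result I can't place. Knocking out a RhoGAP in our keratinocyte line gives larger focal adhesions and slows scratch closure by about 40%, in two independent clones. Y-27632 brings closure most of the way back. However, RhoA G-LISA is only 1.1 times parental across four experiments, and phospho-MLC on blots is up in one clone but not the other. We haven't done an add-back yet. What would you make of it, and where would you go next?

My best bet is a local rise in RhoA activity near adhesions, which a whole-cell G-LISA would average away. The Y-27632 result fits, but it also speeds parental keratinocytes, so compare its effect in both. The inconsistent phospho-MLC could reflect clonal variation.

Do the add-back next, in both clones, with wild type, a GAP-dead arginine mutant and empty vector at near-endogenous levels. Rescue by wild type alone implicates GAP activity, rescue by both suggests scaffolding, and neither points to clonal artifacts or wrong expression levels. Block proliferation with mitomycin C for the scratches.

Meanwhile, stain phospho-MLC and paxillin at the wound edge. If that shows a difference, follow up with a Rho biosensor. TIRF imaging of dT-2xrGBD isolates the basal membrane, but reports stimulated changes rather than resting levels, so pilot it in your keratinocytes. If staining or imaging shows nothing, check RhoC, Rac1 and Cdc42.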